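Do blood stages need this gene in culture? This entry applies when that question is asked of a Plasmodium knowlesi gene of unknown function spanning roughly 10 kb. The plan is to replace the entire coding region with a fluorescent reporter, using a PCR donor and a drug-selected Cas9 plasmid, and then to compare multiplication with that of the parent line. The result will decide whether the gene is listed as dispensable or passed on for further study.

The usual approach is to reuse 400 bp homology arms and take a failed knockout as a sign that the gene is needed. Its flaw is that these arms, though good beside a cut, give a low, erratic yield 5 kb away. A poor donor can thus make a dispensable gene look essential.

1. Pick one guide near the gene's centre, leaving about 5 kb to each arm. In P. knowlesi, the edited proportion of survivors decreases only gradually across kilobases, so one cut can support the whole replacement.

2. Build the donor with 800 bp arms. This step matters most, because the extra length recovers much of what distance costs. Roughly half of the survivors are then edited, although that is known for one guide at one dispensable locus and is no threshold for judging your gene.

Why is distance tolerated so well? Plasmodium lacks canonical end joining, so cut parasites generally repair from the donor or die, and even rare repair might account for many survivors. Alternatively, repair may itself reach far from the break. Both explanations are only possibilities, and the design is the same under either.

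3. Transfect, select for the Cas9 plasmid, and let the culture recover. Do not score fluorescence early, when unintegrated donor can also produce it.

4. Run junction PCR to detect integration. The band does not reveal the edited fraction, and growth of the bulk culture could come from unedited parasites.

5. Isolate clones, since the rescue is incomplete. Test each for both integration and absence of the original sequence.

6. If no edited parasites appear, try a replacement guide before drawing conclusions. Guides occasionally fail outright, and longer arms cannot make up for a missing cut.

7. Compare verified clones with the parent over several cycles. If they keep multiplying, list the gene as dispensable in culture and record any growth defect. If you obtain none, pass the gene on for a conditional knockout.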